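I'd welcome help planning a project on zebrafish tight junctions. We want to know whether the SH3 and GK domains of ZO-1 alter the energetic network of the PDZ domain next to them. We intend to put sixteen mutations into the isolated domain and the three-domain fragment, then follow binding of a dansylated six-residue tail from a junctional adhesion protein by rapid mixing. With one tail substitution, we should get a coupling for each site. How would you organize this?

Build the project around two tail lengths. For PSD-95 PDZ3, a short dansylated CRIPT peptide gives largely opposite couplings in the isolated and multidomain proteins, while a natively extended one gives weaker, more similar maps. The evidence covers one domain, ligand, dye and substitution, but your design is close enough that you should check before claiming general rewiring.

1. Make your six-residue tail and one with about fifteen native residues, labeled the same way. Keep both even if they bind equally well, and allow for double the measurements.
2. Pilot the tail substitution at both lengths. A change that is measurable in the short peptide can make the long one too fast to follow.
3. Measure identical cycles in both constructs. If traces are biphasic, calculate Kd = koff/kon from rates belonging to one conformation. Pairing fast phases is workable for PSD-95, but confirm it for ZO-1.
4. Calculate each coupling as RT ln(F for the mutant/F for wild type), where F is the fold change in Kd caused by the tail substitution.
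5. For each length, subtract the isolated value from the three-domain value. Propagate errors and repeat several entire cycles. At about 0.1 kcal/mol error per coupling, discount differences smaller than about 0.3 kcal/mol.

Extension adds residues and shifts the dye, and which matters is unsettled even for CRIPT. Should you need to know, replicate the most length-sensitive cycle and construct with labeled and unlabeled, N-acetylated tails of both lengths, all by one equilibrium method. If the labeled tails now agree, the test is inconclusive, possibly through averaging of conformations. If they still differ, a comparable unlabeled gap implicates the residues, so report length dependence. A gap reduced beyond error implicates the dye, so remap without it.

Two lengths won't identify the map that operates in the fish. Report differences found with both as neighboring-domain effects for these ligands, and confine the others to the peptide that showed them.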